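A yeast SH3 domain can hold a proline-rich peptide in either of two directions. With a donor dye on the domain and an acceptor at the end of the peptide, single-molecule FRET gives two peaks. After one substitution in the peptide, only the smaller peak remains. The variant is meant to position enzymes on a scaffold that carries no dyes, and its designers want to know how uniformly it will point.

The missing direction could still predominate on the scaffold. Even a terminal dye can weaken one orientation selectively, leaving it visible in wild type but undetectable once a mild mutation is added.

Measure the variant itself, labeled and unlabeled, in one assay that distinguishes orientations without fluorescence, such as single-molecule pulling if they rupture differently. Convert each targeted fraction f to odds, f/(1−f), and divide labeled by unlabeled. A ratio below one means the dye suppresses that direction. Design the scaffold around the unlabeled fraction.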